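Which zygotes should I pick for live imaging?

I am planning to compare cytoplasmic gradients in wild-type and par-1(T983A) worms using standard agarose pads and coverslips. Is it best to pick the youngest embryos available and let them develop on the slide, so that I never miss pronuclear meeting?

Start with zygotes whose maternal pronucleus is already migrating when the coverslip goes on. Two visible pronuclei aren't sufficient. Compressed par-1(T983A) embryos can give variable gradients, and letting them polarize in the uterus may improve consistency. Stage both strains in transmitted light, reject younger or unclear embryos, and measure at meeting.

Matching the wild-type mount doesn't guarantee a fair comparison, so compare means and spreads after early and late mounting, with and without spacers thicker than the embryo. Use your youngest embryos only where that shows mounting makes no difference.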